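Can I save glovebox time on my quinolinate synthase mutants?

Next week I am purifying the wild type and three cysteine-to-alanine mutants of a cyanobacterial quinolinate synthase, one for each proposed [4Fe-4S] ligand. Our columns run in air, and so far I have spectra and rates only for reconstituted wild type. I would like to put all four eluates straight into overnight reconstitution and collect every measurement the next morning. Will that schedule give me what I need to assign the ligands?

Best answer: Take a spectrum of each eluate before you add any iron or sulfide. Give the samples equal time in air, work out A410/A280, and express it as a fraction of the wild-type value. A mutant lacking a true ligand might read around one-half at this stage.

By morning that difference may be gone. Reconstitution can load a two-cysteine site until its spectrum almost overlays wild type, with activity down by only a third or so. On your schedule, a real ligand could look unimportant. Desalt the reconstituted samples, rescan at the same concentration, and show both sets of traces together.

Also clone the three double mutants and the triple. Activity that falls further with each cysteine removed, in proteins that remain folded, makes a much stronger case. Assay equal protein amounts within the linear range, and reconstitute the triple as your prospective blank, since no single mutant can be assumed dead.

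Yours might turn out inactive, as many do. How common the tolerance is remains unclear, but the extra scans take minutes.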